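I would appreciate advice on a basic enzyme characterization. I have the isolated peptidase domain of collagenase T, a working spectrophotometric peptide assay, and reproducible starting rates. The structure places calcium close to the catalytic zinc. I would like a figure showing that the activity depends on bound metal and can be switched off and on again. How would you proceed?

Rates in such figures combine activity that survives chelation with activity that returns upon reloading. Here, plenty survives even overnight, and what returns depends on the chelator. After 1,10-phenanthroline, neither zinc nor calcium helps, even together.

Instead, incubate overnight in 10 mM EDTA at 4 °C and desalt. Compare no addition, 10 µM ZnCl₂, 10 mM CaCl₂, and both, normalizing to mock-treated enzyme given both. Look for a roughly fourfold rise with the pair, starting well above zero. Since findings elsewhere are mixed, verify reversibility with your own preparation.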